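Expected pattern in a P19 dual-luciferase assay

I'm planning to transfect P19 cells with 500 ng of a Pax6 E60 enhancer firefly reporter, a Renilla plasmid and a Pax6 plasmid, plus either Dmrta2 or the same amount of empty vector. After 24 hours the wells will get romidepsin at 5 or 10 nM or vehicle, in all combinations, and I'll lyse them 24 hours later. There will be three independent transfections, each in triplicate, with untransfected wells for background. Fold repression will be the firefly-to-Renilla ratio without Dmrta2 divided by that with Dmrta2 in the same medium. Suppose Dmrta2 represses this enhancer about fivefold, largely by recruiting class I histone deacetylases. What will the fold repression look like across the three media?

Romidepsin is reduced inside cells to a thiol that binds the active-site zinc of class I histone deacetylases, inhibiting them at low nanomolar concentrations. A repressor that recruits these enzymes can still bind its target but loses much of its effect. Firefly luciferase turns over within a few hours, so after 24 hours of treatment the signal will mainly reflect transcription in the presence of the drug.

Romidepsin may well raise firefly and Renilla output on its own, and by different amounts. Could that pass for relief of repression? It could if you compared treated Dmrta2 wells with untreated controls, but each of your comparisons is made within one medium. If the drug tripled the normalised signal generally, values of 100 and 20 would become 300 and 60, and repression would still be fivefold. A general boost cancels, and the fold repression falls when the Dmrta2 wells gain more than their matched controls.

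That preferential gain is what your supposed mechanism predicts. Expect about fivefold repression in vehicle, clearly less at 5 nM, and as little or less again at 10 nM. As rough estimates, that might be two- to threefold at 5 nM and one- to twofold at 10 nM, although the two doses will look alike if 5 nM already gives nearly full inhibition. Any deacetylase-independent part of the repression will keep the value somewhat above one.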